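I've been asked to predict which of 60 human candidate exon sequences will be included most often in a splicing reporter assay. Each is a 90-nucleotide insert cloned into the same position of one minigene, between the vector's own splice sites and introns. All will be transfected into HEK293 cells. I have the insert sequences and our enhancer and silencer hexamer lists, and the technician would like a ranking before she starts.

Exon-only motif scores mislead when candidates sit in different intronic surroundings, because equal densities can then mean very different local contrasts. Here every insert has the same vector introns. Comparing each with that shared background would add nothing to the ordering for either list, and the native flanks aren't in the construct.

I'll simply calculate the fraction of each insert covered by enhancers and by silencers, counting overlapping positions once. Inserts with high enhancer and low silencer coverage go at the top, and the assay will show how well that predicts inclusion.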